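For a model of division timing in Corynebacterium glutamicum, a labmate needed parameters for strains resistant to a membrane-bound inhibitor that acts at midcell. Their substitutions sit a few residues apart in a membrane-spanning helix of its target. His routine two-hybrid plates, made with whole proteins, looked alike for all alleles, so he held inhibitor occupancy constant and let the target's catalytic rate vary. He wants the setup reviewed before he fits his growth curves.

The substitutions cluster in one helix, which could be the inhibitor's docking surface. Such changes can abolish recruitment without altering whole-protein two-hybrid colour, so the fit could mistake absent inhibitor for faster catalysis. The precedent is narrow, so he should check directly. In native-locus mutants, he should count the fraction of independently marked division rings carrying tagged inhibitor, after confirming comparable amounts of intact fusion. Next, he should find a stable inhibitor fragment sufficient for midcell localization and retest its binding alongside the whole protein. If localization disappears and fragment binding falls, the model must let occupancy fall.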